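A stripe of reporter expression in a fly embryo can vanish when you mutate one factor's binding sites. Now mutate a second factor's sites as well, and it comes back. The first sites were holding off a repressor, and the enhancer can manage without either set.

Or take beta-spectrin. Cut off its first domain, and binding to a partner is barely detectable. Cut off the following helix too, and binding becomes strong, probably because that helix conceals the site. In each case, the smaller change leaves an inhibitor in charge.

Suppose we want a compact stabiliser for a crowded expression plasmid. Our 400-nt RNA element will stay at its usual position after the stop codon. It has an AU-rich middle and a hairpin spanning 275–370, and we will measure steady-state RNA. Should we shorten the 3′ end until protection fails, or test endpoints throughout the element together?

Notice that walking inward takes a fold apart piecemeal. An incomplete removal can release something harmful that a complete removal would discard. One hairpin arm may restrain the other, as those first sites restrained the repressor. Freed, it might obscure the core, like spectrin's helix. That mechanism is unproven, but the risk is clear: we could carry a hundred needless nucleotides.

Choose the spread of endpoints, because even several failures in succession don't mean you have reached essential sequence. Include ends at 270, 262 and 255, where the hairpin is wholly gone. Keep going until deeper cuts, including removal of the next domain, remain inactive. Then build your plasmid from the shortest fragment that reliably protects, whatever the longer fragments do.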